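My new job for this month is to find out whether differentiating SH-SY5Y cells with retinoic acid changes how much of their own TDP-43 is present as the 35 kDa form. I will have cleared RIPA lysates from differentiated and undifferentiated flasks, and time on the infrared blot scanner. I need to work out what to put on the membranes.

Normally I would take any antibody with a good full-length band, but that band cannot tell me whether the scarce fragment is detectable. In SH-SY5Y lysates, Proteintech 10782-2-AP does not reliably show the fragment, while Abcam ab57105 shows it faintly. I will start with ab57105. Since evidence is thin and labs disagree, I will try both on duplicate lanes of my samples plus a TDP-43 knockdown, viewed overexposed. I will keep whichever gives a measurable 35 kDa band that drops with knockdown. If neither does, I will write "undetected", never "absent".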